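Fluorescent beacons, loaded into cells to count an engineered RNA, can at high doses increase that RNA, probably by stabilising it. I note that a second counting method would agree with them, because it would count the same inflated pool. Some cell lines escape the effect.

In yeast, a tagged fragment used to follow the prion protein Sup35 can erase a mutation's effect on aggregate size, possibly by attracting chaperones. In both cases, something added to permit observation takes part in the process observed. Now to my own job.

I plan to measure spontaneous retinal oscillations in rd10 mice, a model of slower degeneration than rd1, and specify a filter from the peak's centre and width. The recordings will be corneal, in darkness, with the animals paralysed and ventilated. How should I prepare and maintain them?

Every mouse will need an anaesthetic, which is my equivalent of the beacon or fragment, with the retinal rhythm in place of the RNA or aggregates. A second electrode would only confirm the drugged rhythm. Unlike a tracer, however, anaesthesia cannot be omitted from a paralysed animal, so I must choose it carefully.

In rd1, urethane slows the peak to 7-8 Hz and narrows it to about 1 Hz, for unknown reasons. Ketamine/xylazine gives 10-15 Hz, like isolated retina, with a width near 5 Hz. For rd10 I can only suspect a similarly low, narrow filter.

I'll use intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), establish top-ups in unparalysed mice, and monitor heart rate. Slowing ventilation gradually to 60 breaths per minute on oxygen, while watching gas exchange, should keep breathing clear of a rhythm near 5 Hz. A separate urethane group and some isolated retinas should show whether rd10 shares the distortion.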